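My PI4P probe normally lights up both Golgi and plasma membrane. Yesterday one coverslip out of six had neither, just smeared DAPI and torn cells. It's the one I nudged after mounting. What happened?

You almost certainly sheared the cells when you nudged the coverslip. Until the mountant sets, they sit in a very thin film between two pieces of glass, and a sideways slide drags them against the slide. That tears membranes and pulls DNA out of nuclei, giving the smeared DAPI. The Golgi and plasma membrane signals went with the membranes that carried them. With the other five fine, there's no reason to change your probe or staining protocol.

Remounting won't repair it. You may find an intact patch, but I'd leave this coverslip out of any quantification and record it as mounting damage. If it was the only one for its condition, repeat that condition alongside a fresh control, because intensities vary between staining runs.

For the next batch:

- Use about 5 to 8 µl of mountant for a 12 or 13 mm coverslip, since any more lets it skate around.
- Wick off excess buffer, touch one edge to the slide and lower it slowly with fine forceps.
- If it lands crooked or traps a small bubble, leave it, and resist pressing it down.
- Let hard-setting mountant cure flat in the dark, usually overnight to 24 hours. With a non-setting one, anchor the edge with a few dots of nail varnish and let them dry before sealing all round.
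- Wait until it's secure before wiping off salt or putting it under an oil objective, as either can shift it.

If you ever have to move a freshly mounted coverslip, pipette PBS around the edge until it floats free, then lift it off and mount it again. A spare coverslip for each key condition makes this sort of slip much less costly.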